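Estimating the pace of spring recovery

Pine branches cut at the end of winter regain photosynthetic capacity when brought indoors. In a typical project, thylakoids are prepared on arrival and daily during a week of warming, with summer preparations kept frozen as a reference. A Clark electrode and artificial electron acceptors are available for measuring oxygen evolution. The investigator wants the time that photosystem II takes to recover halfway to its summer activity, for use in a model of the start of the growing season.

A recovery time is meaningful only if the underlying rates follow photosystem II. In air-saturated buffer they also follow a light-driven oxygen uptake, which can be two to three times stronger in early spring than in summer. Neither added acceptors nor dark subtraction removes it. Initial rates may be negative, and any fading of uptake during warming will masquerade as recovery. The whole series, including the summer reference, should therefore be measured from zero oxygen.

1. Place 0.5 mL of buffer (50 mM HEPES-KOH at pH 7.5, 5 mM MgCl₂, 100 mM sorbitol) in the calibrated chamber at 10–12 °C. Include 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide.
2. Close the chamber and sparge with nitrogen until no oxygen registers.
3. Introduce thylakoids equivalent to 50 µg of chlorophyll in the dark. Continue sparging for roughly 8–10 seconds, until the oxygen introduced with them has also gone.
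4. End the gas flow, seal without trapping bubbles, and begin 60 seconds of illumination at once.
5. Take the drift-corrected slope from an early linear interval, as the oxygen produced can sustain fresh uptake. Slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg) gives the net rate in µmol O₂ per mg chlorophyll per hour. Record the net 60-second yield as well.
6. For each day, calculate the recovered fraction as (that day's rate − arrival rate) ÷ (summer rate − arrival rate). Interpolate the time at which it reaches 0.5, or report that it was not reached.

Purging has been examined only on a small scale, in Scots pine. Before passing the estimate to a model, assay duplicate aliquots in air from the beginning and end of the series. Depressed or inverted traces in those duplicates reveal the interference that purging is meant to limit.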